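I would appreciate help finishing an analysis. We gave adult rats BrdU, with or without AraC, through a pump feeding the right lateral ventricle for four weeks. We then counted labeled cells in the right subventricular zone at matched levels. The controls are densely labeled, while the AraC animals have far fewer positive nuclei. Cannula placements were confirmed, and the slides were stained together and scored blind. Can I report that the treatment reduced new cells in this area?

A hasty verdict that the delivery route spoiled these counts would throw away a sound result. That concern applies to lateral targets such as the medial amygdala, where drugs from the ventricle seem not to reach the progenitors. Such targets call for systemic BrdU and independent confirmation that AraC acts locally. Your cells divide in the wall of the very ventricle you infused, and the dense control labeling confirms their exposure.

Finish the analysis in the standard way. Reduce the sections to one count per rat, using the same sampling rule throughout. Average those values within each group, then calculate the proportional reduction as 1 − (AraC mean ÷ control mean). Obtain a confidence interval, for example by resampling rats within groups, and plot the individual animals.

If the interval supports a reduction, report that AraC lowered the number of new cells in the subventricular zone on the infused side. Keep the claim to the area you counted. You have no need to repeat the experiment with injected BrdU.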